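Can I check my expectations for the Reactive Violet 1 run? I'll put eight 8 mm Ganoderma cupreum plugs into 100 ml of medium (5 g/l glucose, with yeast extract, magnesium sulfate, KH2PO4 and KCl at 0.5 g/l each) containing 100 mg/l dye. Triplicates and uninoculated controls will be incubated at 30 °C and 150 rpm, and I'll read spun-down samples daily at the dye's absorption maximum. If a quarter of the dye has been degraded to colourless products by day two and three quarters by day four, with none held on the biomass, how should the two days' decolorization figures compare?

I start with what the reading represents. If the products are colourless and no dye is held on the mycelium, absorbance should follow the dye remaining, provided it is within the linear range. That leaves 75% of the control reading on day two and 25% on day four. I then want to know what else differs between inoculated flasks and controls, since those differences won't cancel.

One is pH. The fungus can acidify this lightly buffered medium while the control stays put, and some dyes change colour with pH. However, the sulfonate groups on this dye remain ionised over the relevant range, and I wouldn't expect moderate acidification to alter its main visible band much. To make the day-two figure look like 50%, for example, the remaining dye would have to lose a third of its absorbance. That seems unlikely, and adjusting a control aliquot to the culture's pH would check it easily.

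Another is background from fungal pigments or fine debris, which an uninoculated control lacks. Spinning removes most debris, and yellow-brown metabolites absorb mainly at shorter wavelengths than a violet dye. A background of 2% of the starting absorbance would only turn 25% and 75% into 23% and 73%. It would need to be many times larger to change the comparison, which I don't expect in four days in this dilute medium.

The plugs also add volume, roughly 1–2 ml if they are ordinary agar plugs. That could shift the result by a percentage point or so, while evaporation should be similar in both sets of flasks.

So I expect about 25% decolorization on day two and about 75% on day four, calculated as 100 × (control − sample)/control after medium blanking. The day-four figure should be about three times the day-two figure, or 50 percentage points higher, corresponding to roughly 75 and 25 mg/l of dye remaining.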